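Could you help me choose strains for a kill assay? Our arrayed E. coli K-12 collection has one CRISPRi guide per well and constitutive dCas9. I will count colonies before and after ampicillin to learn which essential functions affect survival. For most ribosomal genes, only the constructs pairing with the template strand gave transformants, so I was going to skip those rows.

Keep those rows. The strong coding-strand constructs probably prevented growth, whereas template-strand guides repress mildly, which is enough to make partial loss-of-function alleles of such dosage-sensitive genes. For each well, divide colonies after treatment by colonies before, then divide by the same fraction for non-targeting strains. Analyze template-strand strains separately, grouped by function, and look for a modest untreated growth cost as support for knockdown. I predict that the ribosomal group will survive better, but that extrapolates from another species, so measure the size. An unchanged strain may simply be repressed too weakly.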